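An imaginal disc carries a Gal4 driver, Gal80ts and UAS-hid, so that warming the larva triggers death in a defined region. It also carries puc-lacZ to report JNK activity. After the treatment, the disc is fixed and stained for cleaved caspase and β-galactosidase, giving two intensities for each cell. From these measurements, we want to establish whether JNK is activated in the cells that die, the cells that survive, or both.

Reporter staining shows the protein present at fixation, and that protein both appears hours after caspase activation and is depleted late in apoptosis, probably by the death process itself.

Consider a dying cell that activates JNK. Counting from the upshift, let C be the time when caspase becomes detectable, A the time when reporter appears, and L the time when it is lost. We fix at T = pulse + recovery. The cell shows both stains only if A < T < L.

If C < T < A, it shows caspase alone, as expected straight after a 6 h pulse. If T > L, it again shows caspase alone, as expected after a 16 h pulse plus recovery. Survivors escape this apoptotic loss, so late sampling makes them seem the only responders. We therefore need a short pulse followed by a wait, even though fewer cells die. The procedure follows.

1. Raise larvae at 18 °C, shift to 30 °C for 6 h, return to 18 °C for 6 h, and dissect at T = 12 h. Expect label in both populations.
2. Compare with end-of-pulse discs and identically shifted discs lacking hid, which give the early state and the baseline.
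3. If caspase is active but the reporter is at baseline, suspect T < A and extend recovery. If death is extensive and only survivors are labeled, suspect T > L and shorten the pulse.
4. Since A and L may vary with driver, tissue and reporter, sample 0, 6, 12 and 24 h of recovery in a new system.
5. Mark the driver domain with GFP and score it independently of caspase, because survivors inside it may be responding to their own Hid.

The suggested hours rest on limited qualitative imaging, and using T alone is a simplification, since pulse length and cooling may have effects of their own. Direct readouts such as phospho-JNK may need different timing, and the loss at L is not expected when p35 blocks death.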